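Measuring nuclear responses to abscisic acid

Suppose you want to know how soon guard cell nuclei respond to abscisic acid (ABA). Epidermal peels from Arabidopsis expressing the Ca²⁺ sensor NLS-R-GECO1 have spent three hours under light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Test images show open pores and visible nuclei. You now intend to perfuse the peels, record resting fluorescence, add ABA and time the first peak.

Keep the full buffer for opening, but record the five-minute baseline in the same recipe without CaCl₂. Deliver ABA in that solution too. Although opening buffer seems a natural resting medium, its 20 µM calcium can drive nuclear Ca²⁺ fluctuations despite the 50 mM KCl. The first peak you timed might therefore have nothing to do with ABA. No chelator is needed. Keep calcium withdrawal brief, since long deprivation could weaken responses. The evidence is limited, so check that vehicle-treated nuclei stay quiet throughout a recording and that wild-type cells still respond.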